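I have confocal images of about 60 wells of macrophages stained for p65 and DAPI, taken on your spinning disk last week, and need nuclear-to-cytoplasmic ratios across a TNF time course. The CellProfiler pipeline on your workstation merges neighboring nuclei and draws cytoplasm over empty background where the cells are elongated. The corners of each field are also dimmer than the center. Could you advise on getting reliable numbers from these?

All three problems can usually be fixed with the images you have. Correct the shading first, then tune the nuclear segmentation, and measure cytoplasm in a thin ring restricted to real cell area.

For the dim corners, run CorrectIlluminationCalculate separately for each channel, using Regular mode across all images with heavy smoothing, then divide with CorrectIlluminationApply. The function should look like a smooth dome with no cells visible. If it doesn't, image a uniform dye solution with the same optics and use that. Subtract the camera offset beforehand.

In IdentifyPrimaryObjects, set the diameter range from a dozen measured nuclei, start with Otsu thresholding, and declump by shape. If neighbors still merge, reduce the smoothing filter and set the minimum distance between maxima to about one nuclear radius. Cellpose or StarDist is a good fallback for crowded fields.

The cytoplasm probably spills over because the pipeline expands each nucleus by a fixed distance. Use Distance-B in IdentifySecondaryObjects on the p65 channel, which also applies a threshold, and make a ring about 1 to 2 microns wide. Leave a gap of one or two pixels on each side of the nuclear boundary to limit mixing. Keep the threshold permissive, since the cytoplasm dims as p65 enters the nucleus and you could otherwise lose your best responders.

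Subtract cell-free background from both mean intensities before taking each cell's ratio. If you have stacks, use a plane through the nuclei rather than a maximum projection. Exclude border cells and those with very few ring pixels, checking that exclusions are similar across time points. Then take the median per well, and don't treat individual cells as replicates.

Before running all 60 wells with fixed settings, inspect the outlines on a few untreated, peak and crowded wells. You should see the ratio rise clearly by about 15 to 30 minutes of TNF, with similar values in the centers and corners.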